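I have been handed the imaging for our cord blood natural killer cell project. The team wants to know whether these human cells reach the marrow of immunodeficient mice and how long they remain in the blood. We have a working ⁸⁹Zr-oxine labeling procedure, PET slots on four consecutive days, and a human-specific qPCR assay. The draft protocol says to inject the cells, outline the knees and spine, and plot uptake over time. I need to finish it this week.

Some of these cells will die and spill zirconium into the blood, and it will end up in the very bones I am outlining. Killed cells or free isotope would show me the problem without fixing it. I need the mice to excreteken metal before it settles.

1. I will use deferoxamine, 50 mg/kg intramuscularly, since it is poorly absorbed by mouth. Deferiprone would be my choice for ⁶⁸Ga, but it is weaker for zirconium.
2. Timing matters most. The first dose goes in 30 minutes before the cells, followed by three daily until the last scan, because leakage continues and bone gives little back. I must add this to the animal approval and alternate legs.
3. One group gets labeled cells without drug, so the difference estimates removable background. I expect little separation for four hours, then rising bone signal without drug and a decline after about a day with it. Lungs should match, though spleen may read lower.
4. Live cells apparently keep their label, but I will compare retention in chelator and buffer at 30 minutes and longer, with detergent-lysed cells as the release control.
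5. Clearance is incomplete, so I will measure what remains using free ⁸⁹Zr with and without drug.
6. I will convert blood qPCR to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The area under the radioactivity curve divided by that under the qPCR curve should approach one. Correlation can look excellent despite a severalfold error.
7. At necropsy I will count marrow apart from bone. Real homing should survive chelation.

The supporting evidence is small and short-term, with qPCR confirmation only in blood, and the doses are not optimized. I will pilot tolerability and check that neither kidney impairment nor iron depletion is a concern in our model. Even then, remaining signal could be engulfed debris, so I cannot call it proof of viability.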